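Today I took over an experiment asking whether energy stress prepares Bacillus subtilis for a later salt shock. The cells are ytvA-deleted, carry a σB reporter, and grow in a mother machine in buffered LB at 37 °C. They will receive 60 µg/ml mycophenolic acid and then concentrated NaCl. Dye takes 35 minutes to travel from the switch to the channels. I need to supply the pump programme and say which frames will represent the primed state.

Most people would prime for half an hour and then add salt, as one might with 40 µM CCCP. That compound drives a short-lived response with a half-rise of about 20 minutes. Mycophenolic acid needs around 190, so I would be shocking barely induced cells. Even three hours gets the reporter only halfway.

Because the signal stays up once it has risen, I should err late. After 10–12 hours of settling growth, I will define drug arrival as zero and aim for salt at +450 minutes. Subtracting the tubing delay gives switches at −35 and +415. The primed value will be each lineage's mean over the frames from +400 to +440, minus its pre-drug level.

This wait is extrapolated from another setup, so a salt-free run comes first, with frames every 10 minutes for at least 10 hours. Throughout my window, (mean − baseline)/(maximum − baseline) must be flat and above about 0.9, or I will postpone the salt. DMSO lanes, ΔrsbP cells and elongation rates will help separate σB protection from the effects of prolonged nucleotide depletion.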